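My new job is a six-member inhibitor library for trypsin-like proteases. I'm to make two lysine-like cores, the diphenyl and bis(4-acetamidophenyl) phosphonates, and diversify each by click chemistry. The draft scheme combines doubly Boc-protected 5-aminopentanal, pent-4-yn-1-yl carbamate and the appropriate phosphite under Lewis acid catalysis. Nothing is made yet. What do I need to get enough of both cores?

I need a different aldehyde. Double Boc would hold both condensations to 5% or below, while 5-azidopentanal should deliver roughly 60–70%. It could explode, so I'll work small, shielded and without distillation, washing away azide salts beforehand.

Each condensation gets 16 hours at room temperature: copper(II) triflate in dichloromethane for diphenyl, boron trifluoride etherate in acetonitrile for the acetamidophenyl core. To free the amines, I'll use polymer-supported triphenylphosphine in THF for 72 hours, with water for hydrolysis. Once a pilot shows intact alkyne and esters, I'll reduce both batches and start clicking.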